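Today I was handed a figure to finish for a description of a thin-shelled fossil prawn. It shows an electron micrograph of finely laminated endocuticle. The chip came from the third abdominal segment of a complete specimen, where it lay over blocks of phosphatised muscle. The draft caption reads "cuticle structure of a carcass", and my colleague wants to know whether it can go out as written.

There is muscle directly beneath the sampled chip, and an animal takes its muscle with it when it moults. This is a carcass.

I would object if the label depended on layering alone, since the cast shells of delicate prawns can remain just as finely laminated as their dead bodies. Here the soft tissue settles the matter independently, and no further testing is needed. I will approve the caption, add a few words about the underlying muscle, and describe the laminae as planned.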